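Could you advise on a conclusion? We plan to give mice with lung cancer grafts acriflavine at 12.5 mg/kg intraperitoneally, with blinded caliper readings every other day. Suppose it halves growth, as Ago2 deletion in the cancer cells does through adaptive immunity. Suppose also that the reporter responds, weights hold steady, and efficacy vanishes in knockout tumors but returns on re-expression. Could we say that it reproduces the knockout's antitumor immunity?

Your claim concerns the host, but your specificity controls all manipulate the graft. A treatment delivered to both can have effects on one that controls in the other never reveal. Agreement on a final outcome then says little about the events that produced it.

You could conclude that the drug affects the pathway and that its growth effect appears to depend on tumor Ago2. You could not conclude that immunity improves, because leukocytes are exposed too, and a mouse can lose many of them without losing weight.

Indeed, acriflavine can meet every condition you list while reducing tumor leukocytes to about half, against a roughly threefold rise with deletion. It can also keep working where T and B cells are absent. Nobody has established whether the loss reflects off-target toxicity or inhibition of host Ago2, and experience elsewhere is mixed, so find out whether it occurs in your hands.

Take tumors around day five for CD45+ counts per milligram, and repeat the drug and knockout comparisons in Rag2-deficient mice alongside normal ones. Continued efficacy there would mean that adaptive immunity is dispensable, though innate cells might contribute. Make your claim only if both interventions raise infiltration and both fail in the deficient mice.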